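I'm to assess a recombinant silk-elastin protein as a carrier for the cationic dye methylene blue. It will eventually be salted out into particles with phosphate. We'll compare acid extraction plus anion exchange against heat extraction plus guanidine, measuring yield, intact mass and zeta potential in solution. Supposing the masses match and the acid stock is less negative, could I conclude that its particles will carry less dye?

That would be an inference from loose building blocks to a finished structure. In between comes a packing step, which decides what remains exposed and may itself depend on how the blocks were prepared. Matching masses wouldn't exclude a difference in folding.

The dye will encounter particles, and none of our measurements involves any. I could conclude only that the solutions differ. Going further might make us discard the better carrier.

There is a specific reason for suspicion. With plain recombinant silk, acid extraction without guanidine can give the less negative solution but spheres about twice as negative, carrying roughly 1.7 times as much doxorubicin. Additional beta-sheet probably contributes. That finding is preliminary, and I have both a different protein and a different cargo, so I can't assume the reversal either.

I'll form particles from both stocks at equal concentration, starting from one volume to ten of 2 M potassium phosphate, pH 8. I'll measure their zeta potential in 10 mM NaCl and look for pores by electron microscopy. Then I'll leave 1 mg overnight in 1 ml of 25 µg/ml dye, with a neutral compound alongside. An advantage confined to methylene blue would point toward charge. My recommendation will rest on how much dye each set of particles removes from its supernatant.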